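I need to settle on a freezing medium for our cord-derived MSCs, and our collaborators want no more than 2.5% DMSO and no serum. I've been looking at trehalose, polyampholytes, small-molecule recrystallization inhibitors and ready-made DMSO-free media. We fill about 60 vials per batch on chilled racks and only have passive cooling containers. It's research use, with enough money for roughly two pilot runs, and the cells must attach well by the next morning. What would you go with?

I'd go with 2.5% DMSO, 100 mM trehalose and 2 to 5% human albumin (recombinant if required) in Plasma-Lyte A, which is cheap and suits passive cooling. Freeze 1 to 2 million cells/mL and transfer to liquid nitrogen the next day.

In the first pilot, compare it with one ready-made DMSO-free medium and a 10% DMSO benchmark. Choose the commercial medium if it matches yours and convenience outweighs cost. Polyampholytes are my fallback, while recrystallization inhibitors need too much dose optimization for two runs.

Use the second pilot for a full batch from another cord, comparing the first and last vials filled and keeping filling under 30 minutes. Judge both runs by attached cells the next morning per cell frozen, because viability at thaw flatters poor media.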